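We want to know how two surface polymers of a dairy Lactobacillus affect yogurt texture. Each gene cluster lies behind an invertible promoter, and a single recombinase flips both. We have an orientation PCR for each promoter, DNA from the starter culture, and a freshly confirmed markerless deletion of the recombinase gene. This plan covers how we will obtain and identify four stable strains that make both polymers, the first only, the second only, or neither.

A deletant's PCR pattern records how its ancestor's promoters were pointing when the recombinase disappeared. Most deletants therefore carry the starter's dominant arrangement, and siblings from one integrant may all match. Unless qPCR shows that the starter is balanced, we will generate the combinations by letting one deletant switch again temporarily.

1. We will clone the recombinase gene, with a working promoter, into a plasmid that replicates in Lactobacillus. It must not integrate, because we need to lose it later.
2. We will introduce it into one deletant and grow under selection. Plasmid-borne recombinase can remove the native bias, bringing rare arrangements within reach.
3. We will run orientation PCR beside the deletant and starter, extending growth or adjusting expression until both directions of each promoter are well represented.
4. We will passage several separate cultures without antibiotic, plate them, and patch for sensitive colonies. Plasmid loss fixes each cell's current arrangement.
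5. We will type both promoters in a first batch and estimate each combination's frequency, p. A 95% chance of finding it requires ln(0.05)/ln(1 − p) independent clones, or about 30 at 10%.
6. We will restreak several independent isolates per combination, confirm by PCR that plasmid and recombinase gene are absent, and retype after passage.

Before measuring texture, we will sequence the switches, since inverted repeat number can vary and may affect transcription. We will also measure both transcripts in all four strains, because one locus may influence the other, and check settling before relying on optical density.

The evidence for bias removal comes from one Bacteroides recombinase, so step 3 is our test of whether it holds here. We do not expect equal frequencies. If curing fails or a combination never appears, we will use allelic exchange. Continued flipping after curing would suggest a second recombinase, which would defeat this approach.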